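Whose signal is it? When antibody-secreting cells are loaded into individual capture particles, antibody can cross the shared liquid and bind in the wrong particle. Washing will not remove it, so a silent cell is credited with another's output.

In PET cell tracking, radioactive metal escapes from dead cells and accumulates in the skeleton, suggesting a migration larger than the real one. Both labels remain readable after losing their connection with the source.

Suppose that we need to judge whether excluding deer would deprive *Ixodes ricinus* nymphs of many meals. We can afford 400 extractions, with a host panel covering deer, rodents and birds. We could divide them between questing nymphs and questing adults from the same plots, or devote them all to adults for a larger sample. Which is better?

Host DNA is the label here, and the nymphal meal would get credit for anything left by the larval one. If larvae favour rodents, deer will look less important to nymphs than they are. We cannot intercept old DNA as one can stray antibody or metal, so we must allow for it.

Divide the sample. Larval DNA can withstand two molts and appear alone, although labs' findings conflict, so check its influence:

1. Assay extracts in triplicate. Leave adult meals unstaged, keeping two-host results when controls exclude artefacts.
2. Calculate the deer share of detections in adults (A) and questing nymphs (L).
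3. Estimate the nymphal share as (A − fL)/(1 − f), where f is the larval fraction of adult detections, assuming comparable cohorts and detectability.
4. Vary f widely, discard negative shares, and advise only on conclusions that survive the whole range.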